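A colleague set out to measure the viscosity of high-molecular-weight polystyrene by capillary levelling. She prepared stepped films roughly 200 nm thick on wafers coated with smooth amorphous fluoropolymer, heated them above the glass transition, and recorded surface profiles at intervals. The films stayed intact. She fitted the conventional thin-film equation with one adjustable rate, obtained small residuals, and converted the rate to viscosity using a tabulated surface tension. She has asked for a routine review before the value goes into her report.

Reported as it stands, the viscosity would be about six times too low. The conventional equation assumes no slip at the wall, and small residuals cannot reliably distinguish a sliding film from a runnier one.

Gentle flow does suppress slip relative to dewetting, probably because some chains stay adsorbed, although that explanation is inferred. Yet above roughly 100 kg/mol, polystyrene on this coating retains a slip length of 300–350 nm, more than her film thickness. The scale is monomer size times monomers between entanglements. Allowing tens of nanometres would suit only short chains.

She should revise the analysis as follows.

1. Find the monomers per chain, N, by dividing molar mass by 104 g/mol. Calculate b_ideal = aN[1 + (N/Ne)²] and b* = aNe/n, then obtain the slip length from 1/b = 1/b_ideal + 1/b*. Use a = 0.3 nm, Ne = 517 and n = 0.45 together, since n was fitted with that Ne.

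2. Multiply her viscosity by F ≈ 1 + 3b/h₀, where h₀ is the base thickness plus half the step. This provisional correction works best for shallow steps.

3. Anneal identical films side by side on fluoropolymer and bare silicon. Fit the silicon profile with b = 0 to get v, the surface tension divided by viscosity. This supplies the viscosity to report. Holding v and the thicknesses fixed, fit only b on fluoropolymer by numerically solving ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³].

4. Confirm that profiles collapse against x/t^(1/4) and that different thicknesses give the same b. The equation formally assumes b is much smaller than h, so b may be underestimated by up to about 30%. If the collapse fails after the initial transient, she should consider a strong-slip model.

The constants apply to slow flow in this polymer and coating, at 8–373 kg/mol and 120–160 °C.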